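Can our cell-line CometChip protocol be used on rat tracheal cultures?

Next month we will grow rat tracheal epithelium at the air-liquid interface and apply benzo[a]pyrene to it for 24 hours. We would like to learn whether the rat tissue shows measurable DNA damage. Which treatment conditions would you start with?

Begin with 0.25 mM hydroxyurea and 2.5 µM AraC in the basal medium throughout exposure. The usual cell-line amounts, four times higher, increase vehicle-control damage in human bronchial air-liquid interface cultures, while omitting these repair inhibitors hides benzo[a]pyrene damage there. Transfer to rat trachea is unproven, so bracket that starting pair in a small pilot, including an inhibitor-free group, with vehicle and benzo[a]pyrene at each level. Go forward with a pair that reveals damage without adding cytotoxicity or driving controls past 20–30% tail DNA.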